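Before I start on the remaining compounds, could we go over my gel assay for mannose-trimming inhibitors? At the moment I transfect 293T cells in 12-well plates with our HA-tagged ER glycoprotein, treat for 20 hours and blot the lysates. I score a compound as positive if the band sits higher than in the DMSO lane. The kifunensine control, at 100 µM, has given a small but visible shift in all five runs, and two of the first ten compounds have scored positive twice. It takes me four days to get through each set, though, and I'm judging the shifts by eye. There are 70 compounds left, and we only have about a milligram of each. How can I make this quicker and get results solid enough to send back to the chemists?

Your assay is reproducible, so keep it and run bigger batches.

- Transfect one bulk culture, split into 24-well plates and treat all 70 compounds together at your current concentration. Aliquot 10 mM DMSO stocks; 0.5 mL at even 100 µM uses only about 20 µg.
- Lyse directly in sample buffer and run 26-well gels, with DMSO every fourth lane and kifunensine on each. Conjugated anti-HA saves a step.
- Measure band centres in Fiji as a percentage of the kifunensine shift, flagging those three standard deviations above DMSO.
- Retest hits, including your two, in three independent dose responses with a viability check.
- Run DMSO, kifunensine and hit lysates side by side after complete PNGase F digestion. A glycan shift disappears. One that persists has another cause, possibly a retained signal peptide if yours is cleaved slowly.

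Glucosidase inhibition also raises the band, so confirm the best hits by glycan analysis before telling the chemists that they block mannose trimming.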